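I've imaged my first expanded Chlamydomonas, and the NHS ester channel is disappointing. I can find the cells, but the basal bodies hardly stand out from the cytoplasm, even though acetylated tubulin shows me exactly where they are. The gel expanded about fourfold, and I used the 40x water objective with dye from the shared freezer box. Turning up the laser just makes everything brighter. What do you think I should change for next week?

I'd change the dye first, to a fresh, water-soluble NHS ester such as ATTO 488 or Alexa Fluor 488 in plain PBS. Your tubulin signal shows that the basal bodies survived, and more laser can't improve their contrast. I'd consider these causes, in order.

1. The shared dye may be spent or unsuitable. Moisture destroys NHS esters, and hydrophobic dyes such as ATTO 647N favour membranes, which can swamp the basal bodies. Dissolve new dye in anhydrous DMSO and freeze single-use aliquots. Stain at 10 to 20 µg/ml for 90 minutes with rocking, then wash three times and re-expand. Do this separately after the antibodies, without BSA, Tris or glycine, which consume the dye.

2. The cytoplasm may simply be too well preserved. NHS ester labels protein generally, and Chlamydomonas is packed with it, so expect subtler contrast than with tubulin. If you fixed with aldehydes, try five minutes in methanol at −20 °C, or put unfixed cells straight into the formaldehyde and acrylamide anchoring solution.

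3. The imaging may be blurring them into the background. A 40x water objective is fine if its NA is around 1.1 or higher. Use a confocal at one Airy unit with pixels near 100 nm, put the cell side against the coverslip and adjust the correction collar. Judge single planes, because projections bury small structures.

For the quickest test, stain spare gel pieces with old and new dye, and leave a third without NHS ester to check autofluorescence and bleed-through. If the new dye wins, you have your answer. If both give bright, featureless cytoplasm, change the fixation. Set the display range on the flagellar bases, since the bright pyrenoid can dominate autoscaling.

If contrast remains poor, use tubulin to outline the basal bodies and NHS ester for context. For fine structure, isolated basal bodies or detergent-extracted cytoskeletons remove most of the background, at the cost of the surrounding cell.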